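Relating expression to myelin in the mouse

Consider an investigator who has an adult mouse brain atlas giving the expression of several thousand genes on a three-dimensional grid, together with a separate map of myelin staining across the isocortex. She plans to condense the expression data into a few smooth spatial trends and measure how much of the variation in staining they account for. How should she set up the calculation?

Such atlases are made by measuring expression in serial sections and registering them to a reference brain, so every grid cell, cortical or otherwise, has an expression profile and a position. Partial least squares (PLS) then finds gene combinations that covary with position.

Masking to cortex first looks natural, but the gene weights depend on the samples included. In the adult human Allen atlas, that step yields gradients that explain cortical myelination less well than gradients fitted on the whole brain.

Why should distant tissue help? Cortical gradients may be partly segments of brain-wide developmental axes. Alternatively, more samples and sharper contrasts in tissue composition may steady the weights and favor myelin genes. A better fit does not prove a developmental origin, and the procedure is the same under either account.

The advantage is not established in mice, so the investigator should run two identically processed fits, one on the whole brain and one on isocortex. Each uses expression as predictors, the three coordinates as responses, and three components. She then averages cortical scores and staining within the same areas, regresses staining on each set of three gradients, and adopts the set that explains more variance.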